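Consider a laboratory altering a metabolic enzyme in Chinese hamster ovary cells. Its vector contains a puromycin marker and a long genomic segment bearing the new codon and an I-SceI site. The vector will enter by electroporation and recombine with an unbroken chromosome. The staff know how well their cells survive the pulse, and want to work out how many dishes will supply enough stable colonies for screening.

The answer depends on where the vector is opened. Free ends encourage integration, which makes digestion in a tube attractive, but the DNA must survive the journey to the nucleus. A circle cleaved after entry can give around three times as many colonies, and may yield targeted clones where pre-cut DNA yields none. This behavior is known from a single human line, and linearization often helps other cells, so hamster cells need their own pilot.

Compare circular vector plus nuclear-localized I-SceI, pre-cut vector, and uncut vector without nuclease. Equalize total DNA with empty plasmid, since extra DNA might itself improve recovery. Select at several densities, and seed about 500 cells without drug to obtain plating efficiency. Then calculate:

Frequency = resistant colonies / (cells plated × plating efficiency).

Dishes = desired colonies / (frequency × viable cells per dish).

For edited clones, divide the dish number by the targeted fraction, possibly only one in a thousand, and by the fraction retaining the codon. Most edits within a few hundred bases of the cut may be lost, so leave about 1 kb between them.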